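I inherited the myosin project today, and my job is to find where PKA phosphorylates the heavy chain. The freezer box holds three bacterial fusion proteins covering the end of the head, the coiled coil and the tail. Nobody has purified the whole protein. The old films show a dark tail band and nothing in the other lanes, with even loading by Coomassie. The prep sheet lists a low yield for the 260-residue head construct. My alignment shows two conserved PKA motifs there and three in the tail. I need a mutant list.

A fragment made in bacteria can be blank in a kinase assay while a smaller stretch of the same sequence labels well. That means I can't cross off the head yet. A partial motor could easily misfold, and the Coomassie band only tells me that protein was loaded. I have no good estimate of how likely a hidden site is, but a little cloning will test it.

I'll keep the 260-residue construct and make a piece of roughly 120 from within it, centered on the two motifs. That requires cutting into the motor, so I'll pick loops from a structural model. I'll note how much of each stays soluble, then compare background-corrected counts per mole, with inactive PKA, tag alone and no substrate as controls. If the small piece is also blank, I'll move its ends. Only short, soluble negatives would let me shelve the head.

If it labels reproducibly with active PKA, its conserved sites join my list, however much darker the tail is. I'll still need alanine substitutions and evidence from native myosin, since I might have exposed a normally buried serine.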